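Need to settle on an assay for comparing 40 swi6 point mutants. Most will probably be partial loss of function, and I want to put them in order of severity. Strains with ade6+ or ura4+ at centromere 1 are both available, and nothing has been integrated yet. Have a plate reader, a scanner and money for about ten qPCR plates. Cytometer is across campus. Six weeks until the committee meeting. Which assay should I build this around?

Build it around ura4+, with growth measured in the plate reader, and check the ranking by RT-qPCR. Growth without uracil and in 5-FOA respond in opposite directions, which helps separate partial alleles, whereas ade6+ tends to give a crowd of similar pinks.

1. Start integrating now, as construction will probably take three weeks. Put each allele at the native swi6 locus in the reporter strain with a drug marker, and make a wild-type control the same way. Sequence and keep two independent isolates each.
2. Meanwhile, pilot with wild type, swi6Δ and any known partial allele. Try EMM with uracil, without uracil, and with uracil plus 5-FOA at 0.25, 0.5 and 1 g/l. Choose the dose with a clear but not saturated response. If you have a choice of insertion sites, test both, since loss of Swi6 derepresses some more than others.
3. In week four, grow precultures without selection, wash, and start at an OD600 of about 0.05. Read at 30°C with shaking for 48 hours, filling the edge wells with medium. Aim for three runs, with controls on every plate.
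4. Divide each area under the curve by that strain's value in complete medium, then scale between wild type and swi6Δ. Stop the analysis before late 5-FOA-resistant mutants take over.
5. In week five, measure ura4+ and act1 RNA for about 15 alleles spanning the range. Three cultures each in technical duplicate takes roughly three 96-well plates with controls, leaving enough to resolve ties.

Present severity tiers with error bars, since neighbouring alleles won't all be distinguishable. A Swi6 western on the severe ones will show which are simply unstable.

If the reader can't shake or is overbooked, scan fivefold dilution spots on the same media. If growth bunches the alleles together, your budget just covers RT-qPCR on all 40. A fluorescent reporter with cytometry would reveal variegation, but I'd leave building that until after the meeting.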